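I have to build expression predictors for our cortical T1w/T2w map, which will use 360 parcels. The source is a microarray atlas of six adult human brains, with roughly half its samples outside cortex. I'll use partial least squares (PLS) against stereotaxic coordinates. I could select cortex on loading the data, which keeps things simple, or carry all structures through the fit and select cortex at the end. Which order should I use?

Filtering looks like housekeeping, but here it decides what the weights are learned from. Filtering first leaves a narrow range of variation. If the pattern within that range continues across a larger system, I'd probably be throwing out the observations that show its direction most clearly.

Cortex is my narrow range, and its gradients may be sections of developmental axes crossing the brain, though that origin is only an interpretation. My instinct says that cerebellum would dominate everything. But PLS looks for expression that covaries with location, so differences between structures can be informative. Selecting early is likely to leave me with less T1w/T2w variance explained, and I'd underrate expression as a predictor.

So I'll fit on the whole brain and select cortex last. Donor correction has to span all structures, or I'll erase the differences I kept them for. I'll fit to standardized (|x|, y, z), cross-validate the component count, expecting about three, and check with whole donors held out. After refitting on all samples, I'll interpolate just the cortical scores, average within the 360 parcels, and regress T1w/T2w on the gradients together.

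The advantage rests on one atlas and could partly reflect sample number, so I'll also run the cortex-only fit and bootstrap the R² difference.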